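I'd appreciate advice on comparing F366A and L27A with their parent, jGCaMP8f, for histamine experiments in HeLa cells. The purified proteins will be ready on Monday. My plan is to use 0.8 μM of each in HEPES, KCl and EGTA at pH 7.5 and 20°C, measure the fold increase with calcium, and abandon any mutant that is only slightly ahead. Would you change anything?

Add 2 mM MgCl₂, or you may abandon F366A unfairly. That much magnesium raises the parent's calcium-free fluorescence and cuts its range to around a quarter. L27A fares similarly, while F366A retains much more, so your buffer would understate its lead under conditions that include this cytosolic ion.

Read each protein, add saturating calcium at steady pH, and shortlist on the second reading divided by the first. Those values won't guarantee performance in HeLa. Transfect the finalists, jGCaMP8f and GCaMP6f in parallel, and select the one that reports histamine best.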